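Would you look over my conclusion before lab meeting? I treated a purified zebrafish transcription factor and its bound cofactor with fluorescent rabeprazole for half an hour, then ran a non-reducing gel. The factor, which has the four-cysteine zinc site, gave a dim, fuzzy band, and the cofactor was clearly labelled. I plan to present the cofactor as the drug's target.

Patterns like yours can arise when the probe forms a disulfide at the zinc site and free thiols then carry it elsewhere. Late quenching cannot reverse that, so repeat the experiment before naming a target. Pretreat for 10 minutes with N-ethylmaleimide, which caps free cysteines but largely spares zinc ligands. Leave it present, label with 1 µM probe for 2.5 minutes, and load without reductant. Experience across proteins is thin, so compare 0, 1, 10 and 50 mM. If the factor sharpens while the cofactor fades, that points to the factor.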